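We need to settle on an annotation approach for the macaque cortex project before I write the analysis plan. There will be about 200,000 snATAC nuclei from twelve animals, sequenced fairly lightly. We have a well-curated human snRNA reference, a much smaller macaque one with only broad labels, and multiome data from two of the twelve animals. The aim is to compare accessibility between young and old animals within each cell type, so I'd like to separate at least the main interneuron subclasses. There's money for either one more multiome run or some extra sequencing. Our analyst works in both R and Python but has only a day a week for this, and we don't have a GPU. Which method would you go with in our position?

I'd use your own multiome data as the reference and transfer labels from ATAC to ATAC. That keeps the cross-species step in RNA, where it works well, and avoids having to match accessibility directly to expression.

First, map the multiome RNA to the human reference in Seurat using one-to-one orthologues, with the macaque reference as a check on broad classes. PVALB, SST, VIP and LAMP5 subclasses are well conserved, but confirm their markers by hand. Then call peaks per annotated type, count all animals against the merged set, and project the other nuclei onto the multiome LSI in Signac. Start with dimensions 2 to 30, since the first usually tracks depth. Mapping one animal at a time should fit on a CPU machine with 64 to 128 GB of memory.

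I'd spend the money on the multiome run, especially if your two animals don't cover both ages. Aim for at least 100 to 200 reference nuclei per subclass, enriching for NeuN-positive nuclei if interneurons are scarce. Extra sequencing is the better buy if you already have that coverage, median unique fragments are below roughly 3,000 to 5,000, and duplication is still low.

Before paying, downsample one multiome animal's ATAC to your expected depth, map it onto the other, and compare the predictions with its RNA labels. Repeat with gene activity scores in place of peaks for both animals, since pooling sparse counts by gene can give more accurate labels. Interneuron subclasses may need the distal enhancers this discards, so keep whichever labels them better. If subclasses separate only at full depth, buy sequencing. If rare ones fail at both depths, expand the reference. Seurat bridge integration is the alternative if the multiome RNA is hard to annotate directly, and grouping interneurons into MGE and CGE classes is a defensible fallback.

For the age comparison, sum peak counts per animal and cell type and use edgeR, including sex and batch where the design allows. Check the fraction of uncertain labels by age, because a confidence filter that removes more old nuclei could bias the result.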